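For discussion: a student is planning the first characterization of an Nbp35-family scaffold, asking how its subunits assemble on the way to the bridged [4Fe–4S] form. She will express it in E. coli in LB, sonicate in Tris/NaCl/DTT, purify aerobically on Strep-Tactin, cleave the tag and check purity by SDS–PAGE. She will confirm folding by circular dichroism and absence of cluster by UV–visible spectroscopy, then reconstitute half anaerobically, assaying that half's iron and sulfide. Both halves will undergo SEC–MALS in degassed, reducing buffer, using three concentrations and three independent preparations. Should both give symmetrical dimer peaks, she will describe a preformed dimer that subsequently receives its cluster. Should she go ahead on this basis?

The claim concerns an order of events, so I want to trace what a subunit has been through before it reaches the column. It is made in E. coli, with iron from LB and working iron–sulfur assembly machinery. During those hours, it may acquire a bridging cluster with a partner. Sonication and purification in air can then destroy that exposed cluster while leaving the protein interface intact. But is a site without a cluster necessarily empty? Two cysteines from each subunit make an excellent site for zinc, which is available in LB and in the cells. One ion could join the subunits just where the cluster belongs. DTT deals with disulfides but cannot be relied on to remove it, and she uses no strong chelator.

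Her checks would not notice. Zinc is colourless and too light for MALS to resolve, the protein would look folded, and a tight bridge could give symmetrical dimer peaks at every concentration. The dimer may be intrinsic, but she risks getting the order of assembly backwards.

Before describing a preformed dimer, she should chelate some unreconstituted protein overnight in 100 mM dipicolinic acid at pH 7 and repeat SEC–MALS beside untreated protein. She should also confirm metal removal by ICP–MS. A shift to folded monomer would implicate a metal bridge, while a dimer that persists without metal would support her description.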